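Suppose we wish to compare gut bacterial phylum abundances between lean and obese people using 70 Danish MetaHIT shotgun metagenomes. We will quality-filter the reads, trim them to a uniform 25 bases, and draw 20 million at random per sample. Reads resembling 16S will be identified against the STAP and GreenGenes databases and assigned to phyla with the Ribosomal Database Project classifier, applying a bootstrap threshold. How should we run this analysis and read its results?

Your read budget looks adequate. If roughly 0.1 to 0.2% of gut shotgun reads come from 16S, 20 million gives you 20,000 to 40,000 per sample, ample for the major phyla if they can be classified.

Protein-coding fragments posing as 16S are a manageable risk. There are about 10^15 possible 25-base sequences against roughly 10^9 database positions, so exact chance matches would number only in the tens per sample. Allowing mismatches raises that quickly, but a stringent search keeps it small.

The real limit is the information in each read. The RDP classifier uses eight-base words, and a 25-base read holds just 18, heavily overlapping. Each bootstrap samples about an eighth of them, meaning only a handful at most. Many reads will also fall wholly within conserved stretches shared across phyla. Standard implementations require about 50 bases and may reject your reads outright. If you force them through, most will probably miss the threshold, and the survivors will favour taxa with distinctive, well-represented sequences. Lowering the threshold trades unclassified reads for wrong assignments, and extra depth cannot repair either. At 75 bases you have 68 words and a much better chance of spanning informative sequence, so errors among confident phylum calls should be minor.

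I would not run this at 25 bases, because you will get either no output or sparse, distorted proportions, and a null result would mean little. Return to the original reads and trim to about 75 bases, excluding shorter runs and checking that this doesn't unbalance the lean and obese groups. Use a bootstrap threshold of about 50%, check it on known 16S sequences cut to that length, and report the unclassified fraction. Then compare phylum proportions and the log Firmicutes-to-Bacteroidetes ratio across people. If only shorter reads are available, map them to gut reference genomes instead.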